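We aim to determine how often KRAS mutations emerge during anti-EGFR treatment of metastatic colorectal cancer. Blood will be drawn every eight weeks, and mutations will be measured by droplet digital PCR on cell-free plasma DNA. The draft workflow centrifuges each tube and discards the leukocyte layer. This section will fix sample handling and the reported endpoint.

Removing leukocytes by CD45 costs tumor material when intact circulating tumor cells are the target, because some of them carry that marker. Such work calls for a pooled leukocyte lineage stain and separate inspection of EpCAM-positive cells that take it up. Our analyte, however, is DNA already free in plasma, and no step selects on a surface protein.

We will therefore spin twice, avoid the buffy coat so that its DNA does not dilute the signal, and discard that layer as drafted. Each visit will be summarized as mutant copies per milliliter and mutant allele fraction.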